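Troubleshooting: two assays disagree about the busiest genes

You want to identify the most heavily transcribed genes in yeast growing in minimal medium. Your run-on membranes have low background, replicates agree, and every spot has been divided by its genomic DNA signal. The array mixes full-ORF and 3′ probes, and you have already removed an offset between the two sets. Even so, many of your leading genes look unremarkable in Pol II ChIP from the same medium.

**Likely cause.** Run-on signal declines with ORF length more steeply than polymerase occupancy does, even after genomic DNA normalization. Your offset joined the two probe sets but left that slope inside each, where it still favors short genes. Treat the decline in excess of ChIP's as an artifact.

**Remedy.**

1. Return to the values from before the offset. Use run-on divided by genomic DNA from the same membrane, normalized and averaged across replicates, with no further division by length.
2. Take coding-region ChIP values, preferably from the same probes, and retain genes measured in both assays.
3. Log2-transform and z-score each dataset, recording the run-on log2 mean and standard deviation (SD).
4. Separate full-ORF probes from 3′ probes. Label is skewed toward 3′ ends, so each design needs its own fit.
5. For each design and assay, fit lowess to z-score against ORF length L. Try a 20% span, increasing it if the line is ragged.
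6. Set bias(L) = run-on curve(L) − ChIP curve(L). Avoid subtracting individual ChIP values, which include inactive polymerases.
7. Inspect the fold error, 2^(bias × SD). If it stays near 1, skip the correction and seek another explanation.
8. Otherwise, compute corrected log2 rate = (run-on z − bias(L)) × SD + mean, raise 2 to that power, and rank again.

**Confirming the fix.** The new length trend should track ChIP, without an added step where the probes change. Compare Spearman correlations with independent Pol II occupancy and H3K36me3 before and after. These checks matter because support comes from one yeast platform, and ChIP's trend is assumed to be biological. Some genes will still disagree, since a bound polymerase is not necessarily an elongating one.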